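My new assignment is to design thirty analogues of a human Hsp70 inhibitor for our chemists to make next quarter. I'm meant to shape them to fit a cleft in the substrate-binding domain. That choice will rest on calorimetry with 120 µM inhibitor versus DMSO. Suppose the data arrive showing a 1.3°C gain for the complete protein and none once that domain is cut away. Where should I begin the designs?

What stands out is that a shift of barely a degree would have only DMSO for comparison. The detergent CHAPS stabilizes Hsp70 by about that much, and its effect also disappears when just the nucleotide-binding domain remains. I'd be staking three months of synthesis on a pattern that detergent can produce.

I'll ask for both constructs to be melted in triplicate with DMSO, inhibitor, ADP and 120 µM CHAPS in matched solutions, each referenced to its own DMSO baseline. Labs disagree on the detergent response, so I want ours measured. A lookalike result would leave the site uncertain without disqualifying the inhibitor. A null or reversed one would keep the domain plausible.

Neither would justify synthesis, so I'll also request titration calorimetry on both constructs, with dilution heats removed and ADP to show that the assay works.

With saturable binding that needs the substrate-binding domain, or a structure showing the inhibitor there, I'll start modeling against that domain. Without either, I'll set the cleft aside and choose a smaller series guided by measured activity.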